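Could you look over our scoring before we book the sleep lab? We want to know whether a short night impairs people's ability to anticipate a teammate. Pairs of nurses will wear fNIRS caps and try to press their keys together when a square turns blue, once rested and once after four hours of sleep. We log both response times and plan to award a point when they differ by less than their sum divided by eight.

Change the margin first, because two nurses simply reacting at top speed will often score without anticipating anything. For each response time (RT) under 1.6 s, calculate A = (exp(RT) − 1)/2.5, working in seconds. Otherwise, use A = RT. Award the point when the raw gap is below (A1 + A2)/8. Tell the nurses that responding quickly makes the task harder, but keep the formula and breakpoint private. This only weakens the shortcut, and results vary between labs, so pilot racing pairs against coordinating pairs. If racers score as often, smoothly tighten the fast margins.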